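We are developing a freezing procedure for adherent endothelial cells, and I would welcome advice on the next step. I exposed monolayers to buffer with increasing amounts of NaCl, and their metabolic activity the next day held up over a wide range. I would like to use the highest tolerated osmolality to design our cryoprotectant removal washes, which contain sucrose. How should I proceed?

Your salt limit may be unsafe in those washes. Equal nominal osmolality does not guarantee equal injury, and endothelial layers can suffer more in sucrose. The evidence is limited and points different ways in different labs, so make the comparison yourself.

First, prepare both solutes in your isotonic buffer, covering 500 to 4000 mOsm/kg in increments of 500. With m in moles per kilogram of water, budget m(1 + 0.095m) added Osm/kg for sucrose and 1.85m to 2.0m for NaCl, then check with an osmometer.

Next, run them on the same plate, since reusing your old data would confound solute with culture batch. Take a resazurin baseline, expose for 15 minutes, return to isotonic buffer, and reassay after a day's culture. Express each well's fold change relative to equally washed isotonic wells.

Finally, overlay the curves. Any separation calls for another osmolality check and a search for detachment. Set your ceiling below where the harsher solute starts costing cells, and confirm it through a full loading and removal cycle.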